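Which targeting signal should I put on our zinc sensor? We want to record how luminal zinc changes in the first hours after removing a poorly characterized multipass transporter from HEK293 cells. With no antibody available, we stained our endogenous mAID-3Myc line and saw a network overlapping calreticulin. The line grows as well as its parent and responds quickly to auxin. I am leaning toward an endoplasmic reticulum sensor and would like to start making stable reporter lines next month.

Choose the signal after locating the transporter in a matched knock-in carrying just 3Myc. Degron fusions can pile up before reaching their destination, with a small delivered fraction supporting normal growth, so your sensor might monitor the wrong lumen. This is sparsely documented, but you can test it.

Edit the same site in the same parent, and stain both lines without auxin against compartment markers. Target the sensor wherever 3Myc points, confirming with another tag position if the lines differ or both show reticulum. After that comparison, use the degron cells for depletion, with a degron-free rescue.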